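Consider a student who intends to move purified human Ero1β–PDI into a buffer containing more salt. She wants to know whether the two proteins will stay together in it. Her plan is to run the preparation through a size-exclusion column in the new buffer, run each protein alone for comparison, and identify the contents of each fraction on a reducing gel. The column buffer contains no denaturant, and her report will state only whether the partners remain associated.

This experiment can be interpreted in the ordinary way. Associated proteins travel together and generally leave the column earlier than either does alone.

Ero1–PDI does need special care when the question is how much of it is disulfide-bonded. After thiol blocking with N-ethylmaleimide, most of a purified 1:1 complex runs as separate chains on a nonreducing SDS gel, although nearly all runs linked when PDI's resolving cysteine Cys400 is changed to alanine. The wild-type linked band therefore gives only a minimum for bonding in the folded complex.

The student, however, is asking about association alone, and her column separates the proteins while they are folded. A pair that stays together will co-elute whether a disulfide or noncovalent contacts hold it. Her reducing gel simply identifies the proteins after that separation, so cysteine mutants and special quenching would add nothing to the answer.

She should run the three samples under identical conditions, overlay the traces and examine the fractions. If both proteins share an earlier peak, she should report them as associated and adopt the new buffer.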